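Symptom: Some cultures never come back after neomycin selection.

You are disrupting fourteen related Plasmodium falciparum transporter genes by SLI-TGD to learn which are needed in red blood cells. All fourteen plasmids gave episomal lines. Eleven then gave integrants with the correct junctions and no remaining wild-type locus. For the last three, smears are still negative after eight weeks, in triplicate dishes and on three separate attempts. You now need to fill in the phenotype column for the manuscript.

Cause: Either the gene is required, or something about the construct or locus prevents recovery of integrants. Both causes are fully reproducible, so nine empty dishes do not justify "likely essential".

Action:

1. Put "Undetermined (no integrants recovered)" against all three genes. This matters most, and the label stands until independent genetic evidence replaces it.
2. Multiply the panel size by f, the failure rate for dispensable genes. A working value of one in six predicts two or three technical failures here. That value is uncertain and may vary between families, so measure it on known dispensable targets if you can.
3. Weigh each failure using P(essential | failure) = p / [p + (1 − p)f], where p is the essential fraction of the set and essential genes are assumed always to fail. The answer is near 25% for p = 0.05 and near 80% for p = 0.4. In a redundant family, most refractory genes can therefore be dispensable.
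4. Check the literature for verified knockouts. List transposon predictions separately and be cautious with knockdowns, since both can suggest a requirement that a clean knockout does not bear out.
5. Make DiCre lines for the unresolved genes, so that a region needed for function can be excised. Verify excision by PCR, and protein loss where detectable. Compare induced and mock-treated cultures for about four cycles.
6. Use "Essential" only where verified inactivation stops proliferation, preferably in independent clones. Knocksideways offers a second check only for proteins outside the secretory pathway, so it is unlikely to suit these transporters.
7. Use "Dispensable in vitro" wherever a verified mutant keeps multiplying, and say whether it was a disruption or an excision. Give growth rates separately, because viable mutants can be slow.
8. Exclude untested failures from the number of essential genes. State that all calls concern asexual growth in your conditions, with the related genes intact.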